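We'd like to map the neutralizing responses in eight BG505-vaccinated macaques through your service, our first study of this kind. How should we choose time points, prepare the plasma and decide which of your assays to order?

Start with baseline and two weeks after the final boost for all eight animals. Add two weeks after earlier boosts to follow development, and the day of challenge if applicable.

Plan on roughly 1 mL per animal per time point, confirming volumes, assay availability and macaque shipping requirements before collection. Serum is preferable for neutralization. For plasma, avoid heparin and tell us the anticoagulant, since EDTA and citrate can also interfere at low dilutions. Separate promptly, aliquot, freeze at minus 80°C and ship on dry ice. Agree who will heat-inactivate, usually at 56°C for 30 to 60 minutes, so it happens only once.

Order in stages:

- Begin with TZM-bl neutralization against vaccine-matched BG505, usually T332N, plus an MLV specificity control.
- Map animals with ID50 titers above roughly 100 using mutants covering the 241/289 glycan hole, C3/465 (usually dominant in macaques), the overlapping C3/V4 site and V1. A reproducible drop of threefold or more against the parent suggests a target. Include separate 241, 289 and 465 glycan knock-ins, a 339 glycan knockout and a mutant at 357 to 360. Read these together, since none is diagnostic alone. The 289 knock-in (P291S), for example, can block both hole and C3/V4 antibodies.
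- Add electron microscopy polyclonal epitope mapping if mutants leave activity unexplained or ambiguous. It also detects non-neutralizing antibodies, including those against the trimer base, and may need extra plasma.
- Reserve heterologous tier 2 panels for strong responders, since breadth is uncommon.

Send the exact immunogen details and vaccination schedule with your samples, and retain a backup aliquot of each.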